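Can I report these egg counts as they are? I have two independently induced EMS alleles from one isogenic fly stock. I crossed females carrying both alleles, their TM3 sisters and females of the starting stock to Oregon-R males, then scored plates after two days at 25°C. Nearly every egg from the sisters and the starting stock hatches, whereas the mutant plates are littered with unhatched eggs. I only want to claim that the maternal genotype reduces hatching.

Yes, you can. Hatch counts become ambiguous when the inbred starting stock is itself subfertile, because the apparent deficit then depends on which control you pick. That calls for staging embryos and comparing them with and without the background arrests. Your starting stock hatches as well as the balancer sisters, so there is no such defect to separate out. Calculate one minus the fraction unhatched and report the deficit against each control, with confidence intervals from replicate crosses. Using two independent alleles also makes an unrelated induced mutation an unlikely explanation.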